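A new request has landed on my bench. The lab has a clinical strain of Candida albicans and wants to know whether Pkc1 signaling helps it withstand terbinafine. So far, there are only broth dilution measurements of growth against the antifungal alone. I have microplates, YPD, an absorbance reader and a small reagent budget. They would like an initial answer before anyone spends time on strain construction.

What I order matters more than anything I do afterward. My instinct is to buy cercosporamide, since it is fairly selective and works with fluconazole and fenpropimorph. Yet success with those ergosterol inhibitors does not carry over to terbinafine. Cells with genetically impaired Pkc1 are hypersensitive to terbinafine, while cercosporamide can show no effect and is said to make hypersensitive mutants resistant. I could end up dismissing a kinase that matters. I will buy staurosporine.

First I need a dose the strain can live with. I will cover roughly 5 to 1,000 ng/mL by doubling and keep the highest level that leaves about 90% of untreated growth. I should not simply borrow the 300–500 ng/mL used with fluconazole, given that the guide figure for terbinafine is 37.5 ng/mL.

Next come two terbinafine gradients, one with my chosen dose and one with solvent. Both must reach down to concentrations where the antifungal alone removes less than half the growth, so that enhancement has room to show. After 48 hours at 30°C, I will read OD600, subtract blanks and divide each gradient by its own terbinafine-free control. I am looking for a fall in MIC80, the lowest concentration suppressing growth by 80%.

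If nothing shifts, I have two separate things to establish. Enhancement of micafungin would tell me the inhibitor is active. For compatibility, I must see whether it improves growth at inhibitory terbinafine levels or rescues a hypersensitive strain, should one be available. Improved growth signals antagonism, and rescue means changing inhibitors before concluding anything. These checks are worth doing because the evidence behind my choice is slim, and nobody has proved why cercosporamide fails. I would revisit dose and compatibility in another medium.

If the MIC80 falls, I will write that Pkc1 is probably involved. Staurosporine has too many targets for me to say more without genetics.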